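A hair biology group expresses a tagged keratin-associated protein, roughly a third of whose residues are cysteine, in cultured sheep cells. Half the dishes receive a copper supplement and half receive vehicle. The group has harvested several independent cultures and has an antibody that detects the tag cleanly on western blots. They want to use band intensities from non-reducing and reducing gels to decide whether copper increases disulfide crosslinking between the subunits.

A hasty reading would take matching lanes to mean that copper does nothing, although very different amounts of crosslinking can produce the same bands.

Consider a simplified subunit attached by n disulfides, each broken independently with probability p. It becomes monomer only when all are broken, which has probability pⁿ. Without reductant, p is zero and no attached subunit is released. With complete reduction, p is one and all are released. Neither outcome depends on n. At p = 1/2, however, a subunit with one bond is freed half the time, and one with four bonds is freed a sixteenth of the time. Real bonds differ in accessibility, but the model shows why the information lies at partial reduction. The procedure follows from this.

1. Bonds should come from the cells, so lyse without reductant and block free thiols with 100 mM N-ethylmaleimide.
2. The useful dose is unknown, so split each lysate into SDS buffer with 0, 1, 4, 10 and 30% final β-mercaptoethanol. This untested series reaches high because a normally complete 4% may only partly reduce such a protein.
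3. Reaction conditions affect p, so match protein concentration, exposure time and heating, such as 98°C for ten minutes.
4. Load copper and vehicle together at each dose. Reductant diffuses, so separate the 0% pair from the rest with a reductant-free negative control.
5. Large species barely migrate, so transfer the whole gel with its wells. Calculate oligomer/(monomer + dimer + oligomer) per lane.
6. Confirm that oligomer gives way to monomer with dose, and that any difference keeps its direction wherever both appear.
7. Fix a dose at which vehicle clearly shows both forms, and repeat with independent cultures.

Estimate total expression from the strongest dose only if the oligomers collapse. If blocked, non-reduced samples already show a measurable mixture, compare those directly. Partial reduction measures resistance to reductant and cannot give the oligomer fraction inside cells.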